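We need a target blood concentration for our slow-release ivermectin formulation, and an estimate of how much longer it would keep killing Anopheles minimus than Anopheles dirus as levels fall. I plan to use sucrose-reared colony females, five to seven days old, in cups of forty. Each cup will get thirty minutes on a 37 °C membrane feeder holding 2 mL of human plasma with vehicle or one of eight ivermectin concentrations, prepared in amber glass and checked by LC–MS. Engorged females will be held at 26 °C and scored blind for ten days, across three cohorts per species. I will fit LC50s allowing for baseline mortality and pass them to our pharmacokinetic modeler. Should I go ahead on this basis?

My modeler will treat these LC50s as concentrations in the blood a mosquito drinks, but I would be measuring them in a meal without red cells. Part of that mismatch is partitioning, since ivermectin favors plasma, and a conversion factor could handle that. It could not handle the change in the mosquito. Red cells supply most of the meal's protein and essentially all its heme, and they affect how the meal is concentrated, retained and digested. Without them, both the absorbed dose and the ability to survive it could change.

I cannot be sure of the size of that shift, and I have no grounds to assume it is equal in An. minimus and An. dirus. With exponential decline, the extra killing time is the logarithm of their LC50 ratio divided by the decay constant. A twofold error in the ratio therefore moves the answer by a whole apparent half-life, which could be weeks for a slow-release product.

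Poor feeding on plasma worries me less, because scoring only engorged females makes it mainly a loss of numbers. Amber glass and LC–MS cover degradation and preparation errors, while vehicle controls, blinding and three cohorts address background deaths, scoring bias and batch variation. All of that could still give me precise curves for the wrong meal. Spiking also omits active metabolites, though that probably makes a parent-drug target conservative.

I will replace plasma with fresh human whole blood, letting the ivermectin equilibrate before feeding both species from the same preparations. I will run the LC–MS check on both the blood and its separated plasma, so that the modeler receives LC50s in the matrix the pharmacokinetic model uses.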